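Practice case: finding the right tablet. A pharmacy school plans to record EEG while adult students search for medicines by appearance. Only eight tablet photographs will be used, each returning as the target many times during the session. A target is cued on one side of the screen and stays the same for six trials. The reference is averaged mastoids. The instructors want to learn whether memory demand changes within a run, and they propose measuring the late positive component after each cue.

Question 1. Suppose late voltage becomes more positive across a run. Would that establish growing demand?

No. In adults searching repeatedly for a photographed object, voltage 475–700 ms after the cue is generally negative and rises with repetition, even though response times, errors and contralateral delay activity (CDA) fall. CDA indexes visual working memory storage, so the rise accompanies less storage and better performance. Because scalp voltage combines overlapping sources, an upward shift can reflect either a loss of negativity or a gain in positivity. Its direction alone does not reveal load.

Question 2. Should the instructors count on seeing that rise with their tablets?

They should presume neither a rise nor a decline. The rise is established for object photographs with a new target every six trials, whereas Landolt C cues show the usual decline in the late positive component. A small pool of constantly reused photographs is an untested case. Their first step is therefore to inspect polarity at Fz, Cz and Pz and examine scalp maps, asking whether the tablet waveform looks like the usual late positivity.

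Question 3. What should they calculate, and which results should decide the matter?

They should correct each epoch to the 200 ms before the cue and group presentations as 1, 2, 3–4 and 5–6. For every group, they need mean voltage at 200–250 ms at Cz (N2), at 350–450 ms (N400) and at 475–700 ms at Cz. Separate scores keep the N400's own repetition effect from being lumped into one broad measurement.

The deciding measures are response time, accuracy and CDA, calculated as contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms. Improving performance with diminishing CDA weighs strongly against growing demand, whichever way Cz moves. The instructors should make those three their primary outcomes and report the late window as a voltage change with its observed sign and distribution.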